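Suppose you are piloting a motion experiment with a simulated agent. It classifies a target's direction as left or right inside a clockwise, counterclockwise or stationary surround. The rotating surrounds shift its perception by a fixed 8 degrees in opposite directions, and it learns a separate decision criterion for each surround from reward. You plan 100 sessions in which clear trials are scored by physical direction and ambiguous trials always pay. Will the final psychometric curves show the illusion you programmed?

**1. What would a quick reading of the final curves get wrong?**

It would understate the illusion. Rewards disagree with what the agent perceives, so its criteria move to offset the surrounds. The measured bias settles substantially below 8 degrees even though perception never changes. Paying ambiguous trials randomly or never also shrinks it, and scoring every trial physically erases it.

**2. How should the rewards be assigned?**

Put each surround's reward boundary at a running estimate of its perceptual bias.

First, interleave all three surrounds and fit their choices together:

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Target direction is x, and Φ is the cumulative normal. Every surround gets its own lapse rates λ1 and λ2, noise S and perceptual bias P, while the decision bias D is common to all. Fixing P at zero for the stationary surround separates P from D.

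Second, choose informative but moderately wide priors, which fluctuate less early on than flat ones. If earlier sessions are available, you could center the priors for P on their estimates, with standard deviations of 5–10 degrees.

Third, hold the boundaries at the prior means until each direction has occurred in each surround.

Finally, update after every trial. Pay for "right" when x exceeds the posterior mean of P, and for "left" when it falls short. Exclude D, since including it would reward a mere side preference.

**3. Can this rule be introduced late, or used to follow a changing illusion?**

A late start cannot restore a masked bias, because the fit treats surround-specific criteria as perception. It also mistracks a drifting bias when separate criteria learn at a roughly animal-like 0.04 degrees per trial, although it tracks accurately with hundredfold slower learning or one shared criterion. This agent's illusion is constant, so use the estimated boundaries from session one.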